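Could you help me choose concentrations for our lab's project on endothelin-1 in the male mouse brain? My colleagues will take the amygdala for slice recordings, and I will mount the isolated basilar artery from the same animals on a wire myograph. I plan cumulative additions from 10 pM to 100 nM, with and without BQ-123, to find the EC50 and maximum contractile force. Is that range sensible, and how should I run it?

Your range is sensible. Nanomolar endothelin-1 becomes hard to interpret when the readout is neuronal firing. In male mouse basolateral amygdala slices, 1 nM eliminates evoked pyramidal cell spikes and may also narrow vessels and unsettle the recording, so your colleagues should begin at 200 pM. You are measuring force in an isolated artery. Contraction is the response you want, and whatever silences those neurons has no bearing on your curve.

1. Cut segments about 2 mm long and mount them in physiological saline at 37 °C, gassed with 95% oxygen and 5% carbon dioxide. Avoid scraping the lumen.

2. Set resting tension with your usual normalization procedure, and let the segments equilibrate for at least 30 minutes.

3. Contract each segment with high-potassium solution to confirm viability and obtain a reference force. Wash until tension returns to baseline.

4. Assign separate segments to vehicle or 1 µM BQ-123, and incubate for 30 minutes. Run only one curve per segment, because endothelin-1 binds tightly and washes out poorly.

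5. Add the peptide in half-log increments from 10 pM to 100 nM, which gives nine concentrations. Wait for a plateau each time, since the contraction develops slowly. If force is still climbing with dose, as it may with the antagonist, continue to 300 nM and then 1 µM.

6. Subtract baseline force and express each response as a percentage of that segment's potassium contraction.

7. Fit a sigmoid against log concentration to obtain the EC50 and maximum. Compare log EC50 values between conditions, treating the animal as the unit of replication.

The upper plateau matters most, because without it neither estimate is well constrained. Stopping at picomolar doses would leave it undefined, so run the full series through the nanomolar range.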